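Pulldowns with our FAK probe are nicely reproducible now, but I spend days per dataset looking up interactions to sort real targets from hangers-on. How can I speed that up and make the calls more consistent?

Let competition data decide which proteins deserve attention, then annotate only those with a script and fixed rules. That usually cuts hundreds of lookups to a handful.

1. Run DMSO against excess free parent compound in triplicate, with blank beads alongside. Start with a cutoff of twofold depletion at 5% FDR and two unique peptides. For existing datasets without competition, use control enrichment and CRAPome frequency as weaker filters.
2. Build one local reference table keyed on UniProt accession. Include kinase, nucleotide-binding and bromodomain annotations, CORUM complexes, physical interactions from BioGRID or IntAct, and ChEMBL activities for your compound. Leave out text-mined links, which connect FAK to almost everything, and record the download dates.
3. Join each dataset to that table in R or Python. Call competed kinases and known ligand binders probable direct targets. Call competed proteins probably indirect if they lack a plausible pocket and have a well-supported interaction with one of those targets. Mark the remaining competed proteins as unresolved and the uncompeted ones as background.
4. Review only the unresolved proteins and conflicts, such as a kinase that also binds FAK. PYK2 is a likely direct target, paxillin and p130Cas are likely passengers, and Src could be either. Some kinase inhibitors also bind bromodomains, so if BRD2, BRD3 and BRD4 come down together, call them putative direct binders even with a partner kinase present, pending competition with the BET bromodomain inhibitor JQ1.
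5. Save every manual decision with its reason in the table, so you never research the same protein twice. Test the rules on two datasets you've already curated before fixing them.

If you can afford one extra experiment, do the pulldown in FAK knockout or degrader-treated cells. Proteins that depend on FAK disappear, while independent targets and their own partners remain. A cheaper alternative is a 0.5 to 1 M salt wash, although tight complexes can survive it.

A six to eight point competition series also helps, because passengers tend to share their target's curve. Matching curves are only suggestive, so confirm any surprising target you plan to pursue with purified protein. For a quick start without coding, a spreadsheet lookup against the same table does most of this.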